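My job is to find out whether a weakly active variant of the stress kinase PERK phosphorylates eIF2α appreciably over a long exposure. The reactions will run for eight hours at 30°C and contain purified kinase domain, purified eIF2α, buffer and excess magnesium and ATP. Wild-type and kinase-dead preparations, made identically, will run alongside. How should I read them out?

A contaminating kinase would be most people's concern, but the kinase-dead preparation covers that. I notice that I'm judging a weak, prolonged stimulus from a late reading, and living systems often stop responding as exposure wears on. Repeated mood-inducing clips, for unknown reasons, lose much of their hold on people's choices while still shifting their mood. Chronically stressed cells can similarly show normal phospho-eIF2α, probably through feedback.

Feedback needs machinery, though, and my tubes have no phosphatase, transcription or translation. Phosphate added early will still be there at eight hours, so the endpoint records the accumulated product.

I'll stop the reactions in sample buffer, blot for phosphorylated and total eIF2α, and compare the variant with the two controls.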